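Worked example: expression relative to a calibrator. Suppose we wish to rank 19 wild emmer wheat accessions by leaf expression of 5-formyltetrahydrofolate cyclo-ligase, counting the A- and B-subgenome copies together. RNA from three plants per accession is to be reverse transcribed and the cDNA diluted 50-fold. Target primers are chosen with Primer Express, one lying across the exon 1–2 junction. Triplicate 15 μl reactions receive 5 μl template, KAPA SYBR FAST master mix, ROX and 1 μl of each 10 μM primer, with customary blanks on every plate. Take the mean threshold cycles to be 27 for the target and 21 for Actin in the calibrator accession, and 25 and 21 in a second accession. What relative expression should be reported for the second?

SYBR Green fluoresces when bound to double-stranded DNA, so the signal rises as product accumulates. In an efficient reaction the product doubles each cycle, and a sample that reaches the threshold one cycle earlier began with about twice as much template. Subtracting the Actin threshold cycle (Ct) corrects for differences in RNA input and cDNA yield. Subtracting the calibrator's corrected value then puts every accession on a common scale, on which the calibrator equals 1.

For the calibrator, ΔCt = 27 − 21 = 6.

For the second accession, ΔCt = 25 − 21 = 4.

Thus ΔΔCt = 4 − 6 = −2, and relative expression is 2^(−ΔΔCt) = 2² = 4.

This calculation assumes perfect doubling, so it is reasonable to ask how much a less efficient reaction would matter. Actin has the same Ct in both accessions, which means that its efficiency drops out of this comparison. Any shortfall in the target's efficiency is compounded over only the two cycles separating the samples. At 90% efficiency the ratio would be 1.9², or about 3.6, and at 95% it would be about 3.8. The short amplicons that Primer Express selects usually amplify in this range or better, and the 50-fold dilution makes inhibition by reverse transcription reagents unlikely. An error of roughly a tenth would change neither the order of these two accessions nor the approximate size of their difference.

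We therefore report a relative expression of 4 for the second accession, meaning that its leaves contain about four times as much of the transcript as the calibrator's, normalised to Actin and counting the A and B copies together. For the full ranking, we average the technical triplicates within each plant, calculate a ΔCt for each plant, and use the variation among the three plants for the error estimate.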